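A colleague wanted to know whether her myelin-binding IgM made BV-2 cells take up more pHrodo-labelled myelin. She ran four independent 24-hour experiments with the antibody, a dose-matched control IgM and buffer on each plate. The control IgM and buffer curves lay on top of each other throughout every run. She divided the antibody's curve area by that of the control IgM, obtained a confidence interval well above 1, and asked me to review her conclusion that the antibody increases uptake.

Her analysis is sound. A comparison with control IgM becomes misleading when that control pulls myelin uptake below the level in buffer alone. The denominator then shrinks, and even an inactive antibody can look stimulatory. Writing T for test, C for control and V for vehicle, the relationship is T/C = (T/V)/(C/V), so the distortion depends entirely on how far C/V is from 1.

On her plates, the control and buffer curves coincided in every run, using the same cells, readout and duration as her claim. C/V is therefore essentially 1, and dividing by either reference gives the same answer. Her ratio reflects a rise above basal uptake that an irrelevant IgM at the same dose does not produce.

I told her to keep the calculation and write up the result as planned, with the interval estimated from the four experiments' log ratios. The buffer curve can stay in the figure so that readers see the baseline. She has no reason to buy another control or repeat the work.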